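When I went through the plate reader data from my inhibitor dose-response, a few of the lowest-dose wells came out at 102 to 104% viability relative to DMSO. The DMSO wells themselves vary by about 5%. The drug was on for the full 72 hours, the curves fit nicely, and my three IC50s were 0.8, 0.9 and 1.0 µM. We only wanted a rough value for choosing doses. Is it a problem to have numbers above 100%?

No, that is normal. Your 100% is the average of DMSO wells that vary by about 5%, so wells with too little drug to have an effect will scatter on both sides of it. Leave those values as they are, since capping them at 100% biases the top of the fit.

Your three IC50s agree well, so call it about 0.9 µM and choose your doses. Using 0.3, 1 and 3 µM should give weak, roughly half-maximal and strong effects in the same cells over 72 hours.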